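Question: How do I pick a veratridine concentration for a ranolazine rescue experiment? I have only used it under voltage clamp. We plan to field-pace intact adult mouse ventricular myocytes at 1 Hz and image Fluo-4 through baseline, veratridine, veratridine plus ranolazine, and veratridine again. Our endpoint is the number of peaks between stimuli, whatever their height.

Best answer: Most people would worry about bleaching over four periods, but modest fading hardly matters when you count peaks regardless of height.

Look instead at your move from a controlled system to one that carries each cycle's leftovers into the next. With that kind of carryover, a barely measurable disturbance can grow large, so experience under control teaches you to use too much.

Your clamp used to set both voltage and internal sodium. Now a small fraction of channels staying open probably prolongs each depolarization and leaves sodium behind, which promotes calcium loading through the exchanger. At your accustomed dose, the cells would be past saving when ranolazine arrived, and it would look useless.

Begin near 20 nmol/L. This can produce unpaced transients within minutes in your preparation, while higher doses cause irreversible overload, so channel potency can mislead by a hundredfold or more. The figure has limited support, so titrate on your own rig. Superfuse for more than two minutes and count extra peaks over the last 50 seconds. Increase slightly if there are none, and decrease if cells begin to hypercontract. Keep a dose at which cells survive all four periods and show extra events in veratridine alone.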